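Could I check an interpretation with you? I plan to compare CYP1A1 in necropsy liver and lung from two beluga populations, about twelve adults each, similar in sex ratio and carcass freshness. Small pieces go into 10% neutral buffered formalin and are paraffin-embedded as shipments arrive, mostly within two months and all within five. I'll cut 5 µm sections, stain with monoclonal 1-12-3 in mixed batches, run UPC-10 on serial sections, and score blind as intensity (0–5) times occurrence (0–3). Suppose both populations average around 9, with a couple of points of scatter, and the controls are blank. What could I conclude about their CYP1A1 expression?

The time in formalin catches my eye, since weeks to months of cross-linking can mask epitopes and weaken staining. Could that have manufactured a tie? It would have to flatten both groups towards zero, or selectively dim a population that really had more CYP1A1. Scores of 9 out of 15 show that plenty of epitope survived, with room to move either way. Most samples share the same two-month window, and nothing you describe ties the longer delays to one population, so I wouldn't let it change the reading.

The blank UPC-10 sections argue against nonspecific antibody binding, and mixed batches with blind scoring make the comparison fair. With twelve animals each and a standard deviation near 2, the 95% interval on the difference is roughly ±1.7 points.

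You can conclude that both populations show substantial, broadly similar CYP1A1 expression in the tissues scored. A large difference in staining is unlikely, although a modest one could be missed. Report liver and lung separately, and describe the scores as semiquantitative.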